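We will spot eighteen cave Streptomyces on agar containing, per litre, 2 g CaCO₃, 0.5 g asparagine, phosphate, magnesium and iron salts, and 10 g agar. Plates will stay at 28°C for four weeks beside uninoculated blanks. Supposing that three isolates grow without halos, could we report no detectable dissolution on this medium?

These negatives would come from a single culture condition, which matters because a generous environment can conceal what an organism does under scarcity. In cave Streptomyces, glucose promotes clearing on dilute nutrient agar but can suppress it on minimal agar, for unknown reasons, hiding most dissolvers.

That suppression requires added sugar, and this recipe has none. Sugar-free minimal agar is already the right primary plate, and the proposed claim extends no further than the medium tested. Proceed as drafted.

1. Confirm that the blanks remain cloudy at four weeks.
2. Record growth and clearing separately.
3. Report the three as showing no detectable dissolution on minimal CaCO₃ agar without added sugar, naming asparagine as the nitrogen source.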